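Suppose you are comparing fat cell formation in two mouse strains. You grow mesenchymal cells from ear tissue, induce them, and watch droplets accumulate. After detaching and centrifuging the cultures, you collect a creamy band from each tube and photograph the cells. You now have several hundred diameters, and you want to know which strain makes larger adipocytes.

What have you actually measured? You have sized the cells light enough to rise, which in buffer means about two fifths lipid by volume or more. Other adipocytes may lie below, and their share could differ between strains.

Ear cultures can give floating adipocytes, and so can human marrow stromal and C3H10T1/2 cultures. But induce OP9 cells for six days and you should expect the whole developmental range in the pellet, some 7–40 µm, many cells topping 35 µm. We do not know why cultures disagree, and complete recovery is unproven at either end of the tube.

So keep a mixed sample that never sees the centrifuge. Spin the rest softly, and search top, middle and bottom for nucleated, fatty cells before discarding anything. Check numbers and diameters against your unspun sample, especially past 30 µm, judging maturity by size and droplets together. Base the strain comparison on that whole population. When you need purified cells, collect and wash the band. When adipocytes sink, or you need specific sizes, sort gently by size.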